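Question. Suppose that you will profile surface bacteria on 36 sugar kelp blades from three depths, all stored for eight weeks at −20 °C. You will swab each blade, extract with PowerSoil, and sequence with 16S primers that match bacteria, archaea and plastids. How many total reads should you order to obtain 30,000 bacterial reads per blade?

Model answer. Unequal storage could confound the depths, but every blade is frozen identically.

The order depends on something earlier: a thin population is being rubbed off a host that the assay also detects. Rubbing damages cells, and their contents probably compete with the target for a fixed amount of measurement. Here kelp chloroplast DNA would consume reads, leaving bacteria undersampled and rare taxa apparently absent.

Settle recovery first. Even with frozen kelp, washing can give fewer chloroplast reads than swabbing. Shake tissue in sterile phosphate-buffered saline with 1% detergent–enzyme biofilm remover for two hours at 25 °C. Clear debris at 300 × g for 15 minutes, then pellet the supernatant at 10,000 × g for 10 minutes. Bead-beating soil kits can carry over more chloroplast DNA, so try QIAamp Fast DNA Stool, since inhibitor removal matters more than yield for kelp.

Measure the chloroplast fraction, f, on triplicate pieces, and order 30,000/(1 − f). At 10%, that is about 33,400 reads per blade.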